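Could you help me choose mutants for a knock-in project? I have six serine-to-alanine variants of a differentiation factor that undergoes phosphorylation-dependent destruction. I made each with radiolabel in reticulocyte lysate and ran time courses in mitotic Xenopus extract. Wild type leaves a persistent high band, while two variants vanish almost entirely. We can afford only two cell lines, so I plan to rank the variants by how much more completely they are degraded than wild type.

Check the wild-type baseline before you rank anything. Lysate kinases may phosphorylate your proteins as they are made, bringing them closer to a hyperphosphorylated state that escapes destruction. Variants missing those sites could look more degradable simply because they entered the extract with fewer phosphates. Such escape has been described for only one muscle factor and is unproven in cells.

Translate everything in one lysate lot and halve each reaction. Keep one half untreated. Expose the other to bead-bound alkaline phosphatase for 30 minutes at 37°C, enough to reach the fastest band, and include a plain-bead control. Put all samples through desalting spin columns (about 6 kDa, 20 mM Tris-HCl, pH 7.5), so that no phosphatase beads reach the extract.

Assay 2 µL in 18 µL of shared extract at 25°C for an hour, with similar counts and equal lysate. Score the sum of all forms over the starting sum.

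If treatment lowers the wild-type residue, rank using the treated substrates, and favor variants whose difference holds across extracts. If it changes none of the curves, keep your ranking.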